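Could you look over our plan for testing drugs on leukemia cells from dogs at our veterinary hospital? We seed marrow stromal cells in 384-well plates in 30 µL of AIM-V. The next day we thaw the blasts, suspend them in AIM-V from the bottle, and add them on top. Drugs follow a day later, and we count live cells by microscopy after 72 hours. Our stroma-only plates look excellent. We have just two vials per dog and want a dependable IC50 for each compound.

Your blasts will reach the stroma in fresh serum-free medium. With human leukemia, that combination can detach the layer and create uncountable clumps, even when stroma-only wells look perfect. Three days before thawing, rinse separate stromal dishes at about 70% confluence with PBS and switch them to AIM-V. On thawing day, centrifuge that medium and immediately suspend the blasts in the undiluted supernatant. Gently add 15 µL to the existing 30 µL. This should reduce detachment, but your species and format are untested, so compare both media and check that IC50s agree wherever both layers hold.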